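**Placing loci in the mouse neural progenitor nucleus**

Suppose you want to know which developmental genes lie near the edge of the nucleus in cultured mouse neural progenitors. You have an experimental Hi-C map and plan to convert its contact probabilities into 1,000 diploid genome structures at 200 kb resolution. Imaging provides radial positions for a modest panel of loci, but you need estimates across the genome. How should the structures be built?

Pay most attention to the infrequent contacts between chromosomes. It is tempting to discard all probabilities below roughly 1%, since each such contact would appear in only a handful of structures. Collectively, however, these contacts constrain chromosome placement in a model. In populations of this size and resolution rebuilt solely from idealized, simulated human fibroblast Hi-C, retaining interchromosomal contacts down to 0.002 recovers the reference radial positions. Stopping at 0.008 does not.

That advantage applies to contacts generated from a Hi-C-only model and rebuilt with the same software in a flat, ellipsoidal nucleus. It is not established for neural progenitors or for experimental maps, whose rarest contacts suffer most from random ligation and counting noise. Here, therefore, 0.002 is a starting value to be tested as follows.

1. Set the imaging data aside. They can serve as an independent check only if they play no part in fitting.

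2. Specify the interchromosomal cutoff independently of the cutoff within chromosomes. The cutoff is the lowest probability retained, so lowering it adds restraints.

3. Prepare two runs, one ending at 0.008 and the other at 0.002, with all other settings identical. The second includes contacts expected in just two structures out of 1,000. Do not remove these merely for being near the population's sampling limit.

4. In each run, introduce contacts in stages of decreasing probability, and let the optimization converge at every stage.

5. Carry each run to its planned endpoint. Satisfied restraints and plausible distances within chromosomes do not show that nuclear positions are correct, so neither justifies stopping early.

6. Calculate the radial positions of the imaged loci in both populations, and compare how well each set agrees with the microscopy.

Use the population that agrees better with the withheld imaging to estimate the positions of the developmental genes.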